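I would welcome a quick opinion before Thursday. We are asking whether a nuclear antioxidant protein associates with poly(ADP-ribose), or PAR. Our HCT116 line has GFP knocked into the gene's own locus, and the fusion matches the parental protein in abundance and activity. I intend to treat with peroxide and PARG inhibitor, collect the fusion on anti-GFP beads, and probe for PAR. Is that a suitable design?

Yes, it is. An overabundant stress response protein can damp PAR synthesis and so empty a co-immunoprecipitation, as happens with CHD6. Your knock-in has normal abundance and activity, so there is no excess to cause this. Give the cells 5 µM PARG inhibitor for an hour, with or without 1 mM peroxide, and process parental cells alongside as a bead background control. Lyse cold with protease, PARP and PARG inhibitors, precipitate, and probe inputs and eluates for PAR and GFP. Read enrichment over the parental sample as association, which may be indirect.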